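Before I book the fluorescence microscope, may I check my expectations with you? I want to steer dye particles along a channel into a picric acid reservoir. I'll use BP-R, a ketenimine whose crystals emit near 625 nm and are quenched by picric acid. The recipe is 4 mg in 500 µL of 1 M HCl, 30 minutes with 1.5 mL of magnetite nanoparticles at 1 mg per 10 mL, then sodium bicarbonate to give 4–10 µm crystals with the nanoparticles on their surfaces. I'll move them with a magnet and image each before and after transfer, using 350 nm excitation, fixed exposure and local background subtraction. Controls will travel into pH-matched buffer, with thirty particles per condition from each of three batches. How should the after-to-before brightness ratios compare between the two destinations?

Following the dye through your recipe, it dissolves in acid, returns as emissive crystals with bicarbonate, and travels with its attached magnetite. The nanoparticles spend 30 minutes in about 0.25 M acid, so some iron may dissolve, but extensive loss is unlikely at room temperature. Crystals with too little magnetite will simply stay behind.

Could the black magnetite suppress the emission? You have only 0.15 mg against 4 mg of dye, roughly 1% by volume. Contact quenching reaches nanometres into crystals that are micrometres across, and any steady shading cancels in each particle's own ratio. It would have to hide nearly all the signal to matter.

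At the destination, picrate also absorbs 350 nm light, which background subtraction won't correct. At 1 mM, I estimate roughly 25% loss through 100 µm of liquid and over 90% through 1 mm. This adds to the dimming, so it affects the apparent size of quenching without reversing the comparison.

You should see clearly lower after-to-before ratios in picric acid, with controls near one, provided the matched pH isn't acidic enough to dissolve the crystals. Go ahead and book, and keep the liquid path shallow if you want to attribute the drop quantitatively to quenching.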